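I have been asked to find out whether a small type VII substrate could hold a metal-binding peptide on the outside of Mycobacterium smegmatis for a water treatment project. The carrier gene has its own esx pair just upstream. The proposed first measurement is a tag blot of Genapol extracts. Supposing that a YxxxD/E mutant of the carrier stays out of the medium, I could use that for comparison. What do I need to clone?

An empty medium lane would only tell me that release has stopped. An ESX-5 substrate expressed in M. marinum loses release when its motif is mutated, yet still comes out in Genapol. Without its upstream esx pair, it is detectable only in cells. That knowledge covers one substrate in another species, so I will treat the two properties separately here and start with a pair deletion.

I'll grow both constructs together, TCA-precipitate the media, and rotate intact cells in 0.5% Genapol X-080 in PBS for 30 minutes at room temperature. After spinning, I'll blot cells, medium and extract together. GroEL will track lysis, and I need a native exported protein in place of PE_PGRS.

The deletion might reduce carrier levels, so I'll compare it with serial dilutions of the intact sample. I want an empty control extract and a visible intact band at equal cellular signal. Failing that, I'll try a mutant of the responsible ESX system. Since extraction cannot prove that the peptide faces the water, I'll also stain intact bacteria.

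Today I'll order primers to remove both esx genes.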